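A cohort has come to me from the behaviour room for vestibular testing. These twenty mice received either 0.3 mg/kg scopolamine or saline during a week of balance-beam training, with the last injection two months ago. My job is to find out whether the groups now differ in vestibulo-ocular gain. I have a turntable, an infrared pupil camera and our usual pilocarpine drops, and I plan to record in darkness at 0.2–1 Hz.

These recordings come from locating the pupil in each video frame while the table swings the mouse back and forth. A calibration converts the pupil's displacement into eye angle. In darkness the pupil widens until the lids can hide its edge, so we constrict it with pilocarpine, which stimulates muscarinic receptors on the sphincter.

That preparation can fail when a systemic muscarinic antagonist is acting during the recording. With the receptors blocked, I would also want to reduce adrenergic drive to the dilator, by adding brimonidine/timolol for all groups. But these animals had their last scopolamine two months ago. It has long since cleared, and nobody is injecting them for my test. Pilocarpine has free receptors to act on, and extra drops would only introduce a risk of sedation and a slower heart.

I will run the ordinary procedure:

1. I will accustom the mice to the restraint and have a colleague code their group identities.
2. I will apply our standard pilocarpine dose to the recorded eye of each animal, wick off what is left over, and wait for constriction.
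3. With the lights out, I will confirm that the whole pupil outline is visible, note its diameter and calibrate with that size taken into account.
4. I will present the same frequencies and peak velocity to everyone, at the same delay after the drop, alternating groups through the day.
5. I will keep the mice warm and check that they stay alert, because drowsiness lowers the reflex.
6. After removing blinks and quick phases, I will fit sinusoids to eye and table velocity and divide the eye amplitude by the table amplitude.

Then I can compare gains at each frequency, treating the mouse as the unit of analysis. The cohort's drug history calls for no change to the eye preparation.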